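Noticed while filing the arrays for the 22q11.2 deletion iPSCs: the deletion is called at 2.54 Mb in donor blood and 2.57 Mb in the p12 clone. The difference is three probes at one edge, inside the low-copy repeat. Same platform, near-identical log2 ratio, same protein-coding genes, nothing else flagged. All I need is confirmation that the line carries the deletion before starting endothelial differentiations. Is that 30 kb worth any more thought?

No, the line carries the deletion, and you can start your differentiations.

Probes within the 22q11.2 low-copy repeats hybridise to several near-identical sequences, so a little noise can move the called boundary by three probes between runs. The matching log2 ratio and gene content are the confirmation you need, and no further assay is necessary.

For the file, you could write: "22q11.2 deletion confirmed at p12, concordant with donor blood within boundary uncertainty." If you haven't already, bank vials near p12 so that later differentiations start from the stock you tested.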